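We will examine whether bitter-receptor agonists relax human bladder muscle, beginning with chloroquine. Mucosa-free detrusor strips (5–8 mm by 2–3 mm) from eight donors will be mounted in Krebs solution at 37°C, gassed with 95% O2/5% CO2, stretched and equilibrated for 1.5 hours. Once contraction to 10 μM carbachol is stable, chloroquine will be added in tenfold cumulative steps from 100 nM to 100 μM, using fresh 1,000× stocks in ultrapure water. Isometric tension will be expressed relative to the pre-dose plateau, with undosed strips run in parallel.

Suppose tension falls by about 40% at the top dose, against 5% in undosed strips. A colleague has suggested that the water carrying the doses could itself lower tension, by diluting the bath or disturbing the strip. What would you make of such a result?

The water can be sized directly. Each 1,000× addition is 0.1% of the bath volume, so four doses add about 0.4%. Carbachol falls from 10 to 9.96 μM, near the flat top of its response curve, and osmolality falls by roughly 1 mOsm/kg. Each room-temperature addition cools the bath by less than 0.02°C and disturbs it less than the continuous bubbling does. None of this could plausibly produce a sustained 35-percentage-point difference. Every step also delivers about the same volume, so a pipetting artefact would appear at the lowest dose too.

Chloroquine is usually supplied as the diphosphate, which makes an acidic stock and could bind calcium. However, the top dose adds only about 0.2 mM phosphate to Krebs solution already containing roughly 1.2 mM, buffered by about 25 mM gassed bicarbonate. Changes in pH and free calcium will be slight.

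The drug's other actions matter more. At 100 μM, chloroquine can interfere with muscarinic signalling and block ion channels, either of which could reduce carbachol tone without involving bitter receptors.

The result should therefore be read as real chloroquine-induced relaxation, about 35 percentage points beyond the spontaneous fade in undosed strips. Adding matched water to the controls is easy, but would not be expected to change that conclusion. Attributing the relaxation to bitter receptors would need further evidence, starting with structurally unrelated agonists and strips contracted by a non-muscarinic stimulus.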